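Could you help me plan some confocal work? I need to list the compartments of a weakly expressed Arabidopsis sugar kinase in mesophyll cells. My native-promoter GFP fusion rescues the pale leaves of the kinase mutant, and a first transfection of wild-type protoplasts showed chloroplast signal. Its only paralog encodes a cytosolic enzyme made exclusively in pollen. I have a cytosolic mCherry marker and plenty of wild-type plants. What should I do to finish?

Carry on with your native-promoter fusion in wild type. That approach can undercount compartments when a scarce protein shares its cells with a more abundant, redundant paralog, especially one that occupies an additional location. I would then ask for a parallel transfection of the paralog's knockout, plus a strong-promoter fusion. Your paralog is made only in pollen, however. Mesophyll cells already lack it, so a knockout would remove nothing from the cells you are imaging.

1. Prepare protoplasts from healthy wild-type leaves of similar age. Make independent preparations on several days so that your conclusion does not rest on one batch.

2. Cotransfect the GFP fusion with your cytosolic marker. Keep untransfected and marker-only cells to set background, and include fusion-only cells to check for bleed-through into the marker channel.

3. Image intact cells about 24 hours later. Collect GFP and mCherry sequentially, and use chlorophyll fluorescence to identify chloroplasts. Apply the same settings to samples and controls.

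4. Take one exposure that keeps the chloroplast signal within range and another suited to faint signal elsewhere. Compare each with its controls, since leaf autofluorescence can resemble weak GFP.

5. Assess overlap in single optical sections. The cytosol forms a thin layer around the chloroplasts, and a projection can blend the two. If unexpected spots appear, identify them with the appropriate organelle marker.

6. Record the fraction of transfected cells showing each location, keeping the counts separate for each preparation.

7. Compare your assignments with available leaf organelle proteomics, and report the promoter, genotype and cell type with the images.

If chloroplasts remain the only labeled compartment, report that the kinase is detected in chloroplasts of mesophyll protoplasts. Your rescue result adds confidence that the tagged enzyme reaches the place where it is needed. You can finish with the plants and constructs you already have.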